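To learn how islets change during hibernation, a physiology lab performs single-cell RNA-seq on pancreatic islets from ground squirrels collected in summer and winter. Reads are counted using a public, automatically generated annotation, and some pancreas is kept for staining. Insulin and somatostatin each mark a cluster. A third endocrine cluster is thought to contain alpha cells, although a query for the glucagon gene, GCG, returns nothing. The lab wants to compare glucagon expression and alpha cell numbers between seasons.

**1. Where should the lab look for the glucagon counts, and why?**

It should look among the top markers of the cells expected to make glucagon. First, it should identify alpha cells independently with genes such as ARX and IRX2. Next, it should order that cluster's markers by fold change and pick out names that are hard to explain in an islet.

Dropout is a poor explanation for losing so abundant a transcript from every cell. Searching aliases and unnamed loci is also incomplete, because a gene can bear another gene's legitimate symbol, sometimes with a wrong description as well. In horses, the EquCab3.0 annotation appears to list mast cell tryptase as RET, a receptor tyrosine kinase. Whether anything similar has happened in this squirrel remains to be checked.

**2. What would justify treating an oddly named marker as glucagon?**

The encoded protein carries most of the weight. The lab should translate the candidate from its own reference and align it with human preproglucagon, looking for about 180 residues, high homology, and conserved glucagon and glucagon-like peptide regions. The same reasoning identifies the horse gene, since tryptase has about 275 residues and a catalytic histidine, aspartate and serine, whereas real RET has about 1,100 residues.

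The lab should then pass the matrix's symbol to `FeaturePlot` and `VlnPlot` and confirm overlap with ARX and IRX2. Agreement is strong but indirect evidence. A surprising name without a protein match justifies no change.

**3. What remains to be done before comparing seasons?**

A verified row should be shown as "glucagon (annotated as [symbol])" and remapped before orthologue conversion or pathway testing, or its seasonal changes will be credited to the wrong gene. The correction applies only to the release checked. Alpha cell proportions should also be compared with the stained tissue, because sequencing does not recover all cell types equally.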